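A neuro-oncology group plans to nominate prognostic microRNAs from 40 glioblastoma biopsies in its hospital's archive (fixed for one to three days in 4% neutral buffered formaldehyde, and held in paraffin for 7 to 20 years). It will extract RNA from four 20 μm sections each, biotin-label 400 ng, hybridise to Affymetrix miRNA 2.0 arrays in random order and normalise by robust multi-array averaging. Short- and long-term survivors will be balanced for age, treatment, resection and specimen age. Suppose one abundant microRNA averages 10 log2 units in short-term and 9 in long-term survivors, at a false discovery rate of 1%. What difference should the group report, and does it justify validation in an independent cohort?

Robust multi-array averaging reports log2 intensities, so a one-unit difference corresponds to a doubling. Formaldehyde modifies RNA, which raises the question of unequal fixation, but short, abundant microRNAs survive it well, and one to three days in buffered fixative is routine. To create this result, fixation would have to track survival and shift this microRNA twofold relative to the others. Neither is likely, so it should mainly add scatter.

The group should report **approximately twofold higher expression in short-term survivors**, as measured by array, with a confidence interval. With balanced groups and a 1% false discovery rate, this candidate justifies validation in an independent cohort, for example by RT-qPCR.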